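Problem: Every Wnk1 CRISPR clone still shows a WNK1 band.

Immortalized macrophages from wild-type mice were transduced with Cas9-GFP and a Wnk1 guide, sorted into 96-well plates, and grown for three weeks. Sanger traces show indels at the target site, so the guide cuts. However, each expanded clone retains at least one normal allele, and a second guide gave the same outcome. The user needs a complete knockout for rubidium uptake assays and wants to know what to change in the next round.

Likely cause: The parental line has a working NLRP3 inflammasome. WNK1 responds to falling chloride by activating cotransporters that bring chloride and potassium back in. Cells lacking it lose more of these ions, which favors NLRP3 activation, and they probably die by pyroptosis before forming colonies. One good allele is protective. Trying more guides, cloning sooner or nursing small colonies leaves this pressure in place.

Remedy: Change the parental line.

1. Check whether the readout depends on the inflammasome. Rubidium uptake ordinarily does not.
2. Obtain immortalized macrophages deficient in ASC, NLRP3 or caspase-1. If none are available, disrupt one of those genes first and verify that LPS followed by nigericin no longer releases IL-1β.
3. Introduce lentiviral Cas9-GFP with Wnk1 exon 1 guides, sort the fluorescent cells, and plate them singly.
4. Genotype 30–40 clones, anticipating that around a fifth will be null. For null frequency p, screening n clones finds at least one with probability 1 − (1 − p)^n. Substitute your own frequency once you have it.
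5. Verify candidates by sequence and immunoblot. Use a gradient gel and transfer overnight in the cold, since this large protein transfers poorly.
6. Assay them beside control clones from the same deficient parent, checking membrane integrity with propidium iodide.

If the inflammasome is required: Immortalize macrophages from homozygous floxed Wnk1 mice carrying CreERT2, and expand them while the gene is intact. Give 4-hydroxytamoxifen for 48 hours at a dose chosen by immunoblot, then assay promptly beside treated controls, without cloning. Primary macrophages from homozygous floxed LysM-Cre mice are another option.

Caution: The evidence is limited, and death during cloning has been inferred rather than seen. Primary nulls survive, so the obstacle may be peculiar to immortalized cells or long culture. To check it, edit both parental lines in parallel and compare early editing efficiency with final null yield.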